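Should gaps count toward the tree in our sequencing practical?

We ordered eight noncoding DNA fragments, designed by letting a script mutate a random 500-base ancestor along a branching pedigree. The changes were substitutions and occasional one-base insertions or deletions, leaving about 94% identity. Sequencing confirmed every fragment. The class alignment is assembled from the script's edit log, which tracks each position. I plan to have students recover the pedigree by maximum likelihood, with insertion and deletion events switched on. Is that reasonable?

Yes, leave them switched on. The time to worry is when software like ClustalW has guessed the columns. It can merge unrelated positions, forcing an indel model to invent events, and even sequences as similar as yours may then give slightly better topologies with gaps treated as unknown. Your edit log supplies the actual correspondence between positions, so that source of error is absent. One-base changes also fit a column-by-column model. Have the class analyze the supplied alignment as planned, since ignoring its gaps would discard real evidence about the pedigree.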